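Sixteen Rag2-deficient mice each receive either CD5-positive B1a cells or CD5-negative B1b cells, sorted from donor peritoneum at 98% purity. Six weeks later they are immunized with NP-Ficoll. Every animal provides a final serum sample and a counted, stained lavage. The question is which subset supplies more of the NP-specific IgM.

The usual comparison of group means, with or without division by recovered B cells, fails if the grafts change composition. A contaminant starting at fraction p with relative expansion r reaches rp/(rp + 1 − p). A hypothetical twentyfold advantage thus turns 2% into roughly 30%. CD5 loss can also make a B1a graft mixed, whereas B1b grafts tend to keep their phenotype.

Suppose IgM ≈ uA + vB, where A and B are the B1a and B1b numbers present and u and v are outputs per cell. Even if u is zero, groups with similar B have similar titers. Separating the contributions therefore requires A and B for every mouse.

Obtain them by gating B1 cells independently of CD5, splitting by CD5, and multiplying each fraction of live cells by live lavage yield. Plot IgM against each, inspecting trends within groups. Given enough mice and weakly correlated counts, compare b with c in the empirical fit log(IgM) = a + b × log(A + 1) + c × log(B + 1). Check whether A + B predicts equally well, which would suggest overall engraftment.

Support for the asymmetry is thin and varies among laboratories, so first plot your own counts by group.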